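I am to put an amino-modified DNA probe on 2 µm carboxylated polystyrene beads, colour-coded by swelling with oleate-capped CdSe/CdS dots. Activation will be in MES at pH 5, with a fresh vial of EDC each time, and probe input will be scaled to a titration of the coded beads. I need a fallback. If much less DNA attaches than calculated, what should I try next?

Most people would blame hydrolysed EDC, but fresh vials make that unlikely. I am less sure of the calculation, which turns everything that consumes a titrant into sites for one reaction. When several things feed a signal, crediting it all to one inflates that one. Enzymologists meet this with Sirt4: they infer peptide conversion from cofactor breakdown, yet one peptide also provokes breakdown without being converted, and activity reads high.

My titrant is their cofactor, and my couplable carboxyls are their converted peptide. I could waste weeks adjusting the chemistry to fill sites that aren't available. These dots are known to settle at the bead surface, where they probably tie up carboxyls, and their oleate apparently adds to the titration. After swelling, capacity can drop to about a third while the total climbs. A figure from uncoded beads would mislead me too.

So my next experiment would measure capacity on the coded beads, with uncoded and no-EDC controls. I'll activate 5 mg with EDC/sulfo-NHS for an hour, then couple the cleavable amine N-APPA overnight at pH 8, raising the dose to confirm saturation. After washing, I'll cleave with 4 mM TCEP for 45 minutes and read the pooled supernatants at 343 nm. That gives my ceiling, and I'll optimize DNA input separately.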